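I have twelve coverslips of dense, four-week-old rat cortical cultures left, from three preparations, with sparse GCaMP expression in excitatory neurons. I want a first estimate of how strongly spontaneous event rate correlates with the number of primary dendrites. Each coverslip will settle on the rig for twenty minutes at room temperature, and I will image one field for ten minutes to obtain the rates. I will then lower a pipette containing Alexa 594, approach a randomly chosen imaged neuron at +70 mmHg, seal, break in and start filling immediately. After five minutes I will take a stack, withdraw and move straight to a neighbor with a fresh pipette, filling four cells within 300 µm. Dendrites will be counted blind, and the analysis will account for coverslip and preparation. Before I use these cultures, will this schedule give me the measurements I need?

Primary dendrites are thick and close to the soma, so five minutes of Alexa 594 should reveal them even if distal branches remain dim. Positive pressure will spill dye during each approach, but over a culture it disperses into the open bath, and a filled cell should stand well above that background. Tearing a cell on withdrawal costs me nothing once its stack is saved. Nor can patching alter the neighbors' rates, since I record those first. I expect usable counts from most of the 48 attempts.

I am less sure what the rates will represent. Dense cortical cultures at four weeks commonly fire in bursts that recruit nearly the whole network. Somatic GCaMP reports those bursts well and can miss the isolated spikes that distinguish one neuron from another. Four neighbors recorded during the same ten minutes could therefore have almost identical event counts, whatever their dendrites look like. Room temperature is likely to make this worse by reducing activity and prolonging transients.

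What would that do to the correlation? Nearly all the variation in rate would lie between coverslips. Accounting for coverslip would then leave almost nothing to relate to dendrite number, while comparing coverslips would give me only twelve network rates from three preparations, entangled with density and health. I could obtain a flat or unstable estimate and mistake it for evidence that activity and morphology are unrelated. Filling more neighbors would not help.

Does that possibility call for a different schedule? Any synchrony belongs to the cultures, and saving coverslips would not remove it. The ten-minute movies will already show how many events the cells share and how much their rates differ within a field. If I report that spread beside the correlation, nobody need mistake a narrow range of rates for evidence of no relationship. My analysis accounts for coverslip and preparation, so shared activity will show up as a wider interval. I am after a first estimate, and can accept that limit, with the rates understood as those at room temperature.

The schedule itself has to supply an undisturbed rate and a reliable count for each cell. Every field gets the same twenty minutes to settle, and its recording ends before the first pipette comes down. Whatever an approach at +70 mmHg does to the neighbors' firing afterward, it will not add or remove primary dendrites during four fills, so I can move straight from one cell to the next.

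The schedule will give me both measurements, and I will use all twelve coverslips as planned.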